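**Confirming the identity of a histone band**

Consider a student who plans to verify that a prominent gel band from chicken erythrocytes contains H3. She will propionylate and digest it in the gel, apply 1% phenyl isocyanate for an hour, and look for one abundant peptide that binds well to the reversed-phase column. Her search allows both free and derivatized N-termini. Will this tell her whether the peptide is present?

It will. These conditions derivatize gel-extracted histone peptides incompletely, which weakens the peaks used in quantitative work and ordinarily calls for 5% reagent for 90 minutes. Here, however, presence is the only question. The peptide is plentiful and well retained, and the search counts either version, so the extent of labeling cannot alter the verdict.

She should add the usual 3 µl of fresh 1% reagent to 10 µl of buffered digest in a fume hood, incubate for an hour at 37 °C, and accept a confident match to either version.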